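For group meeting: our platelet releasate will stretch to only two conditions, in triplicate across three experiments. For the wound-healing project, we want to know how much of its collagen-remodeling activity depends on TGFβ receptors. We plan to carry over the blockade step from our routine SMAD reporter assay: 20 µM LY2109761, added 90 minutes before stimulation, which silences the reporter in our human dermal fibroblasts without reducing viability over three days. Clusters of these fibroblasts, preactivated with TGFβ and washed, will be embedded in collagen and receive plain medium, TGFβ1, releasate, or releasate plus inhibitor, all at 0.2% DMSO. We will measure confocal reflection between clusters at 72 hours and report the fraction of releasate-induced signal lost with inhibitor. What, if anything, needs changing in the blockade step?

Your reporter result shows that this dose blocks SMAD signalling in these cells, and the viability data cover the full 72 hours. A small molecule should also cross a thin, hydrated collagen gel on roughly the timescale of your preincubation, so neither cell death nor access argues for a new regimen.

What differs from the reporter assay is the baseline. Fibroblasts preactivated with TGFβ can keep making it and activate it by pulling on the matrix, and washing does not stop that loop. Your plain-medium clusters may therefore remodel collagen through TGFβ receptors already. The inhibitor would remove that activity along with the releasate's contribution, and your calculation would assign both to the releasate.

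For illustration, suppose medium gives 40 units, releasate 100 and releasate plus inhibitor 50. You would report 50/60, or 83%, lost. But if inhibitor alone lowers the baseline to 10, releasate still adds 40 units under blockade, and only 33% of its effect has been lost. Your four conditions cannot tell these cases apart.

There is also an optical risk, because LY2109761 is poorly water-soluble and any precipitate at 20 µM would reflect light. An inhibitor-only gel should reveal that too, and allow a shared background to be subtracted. Subtraction is less trustworthy if the drug changes how the cells pull, so we need to ask what else 20 µM does to them. It is hundreds of times the biochemical inhibition constant for the type I receptor, leaving room to affect other kinases, and neither SMAD activity nor survival reports on traction. If the drug pushed remodeling toward its ceiling, no baseline correction would recover the releasate's contribution.

Nothing in your setup predicts such stimulation; it is something that has been observed experimentally with the inhibitor. Around 2 µM it generally suppresses remodeling, but around 20 µM it can provoke it unaided in healthy, SMAD-silent fibroblasts, apparently through MEK–ERK. The direct target is unidentified, and evidence on where the reversal begins is thin. Your planned calculation could thus make the receptors look dispensable.

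Move to a low micromolar dose, set by a pilot that needs no releasate. Treat clusters with 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ1, and read reflection at 72 hours. Any dose that lifts signal above vehicle on its own is unsuitable. Use the lowest remaining dose that blocks the TGFβ1 response, with the same preincubation and DMSO, and measure the blocked releasate response against an inhibitor-only arm at that dose.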